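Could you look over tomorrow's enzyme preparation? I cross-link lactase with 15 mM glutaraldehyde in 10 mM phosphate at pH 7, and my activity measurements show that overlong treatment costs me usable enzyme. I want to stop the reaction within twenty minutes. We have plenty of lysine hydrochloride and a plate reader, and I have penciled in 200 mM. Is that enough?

It may be too much, as the accompanying salt can make 200 mM react more slowly than even 20 mM. First run enzyme-free wells at 20, 50, 100, 150 and 200 mM, all at pH 7. Test the salt effect with 50 mM plus 150 mM NaCl. Read at 437 nm every five minutes, subtract blanks, and divide by the value where the high doses converge after 24 hours. Use whichever leads at twenty minutes. My tentative bet is 50 mM, but color only approximates capture, so measure leftover aldehyde too.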